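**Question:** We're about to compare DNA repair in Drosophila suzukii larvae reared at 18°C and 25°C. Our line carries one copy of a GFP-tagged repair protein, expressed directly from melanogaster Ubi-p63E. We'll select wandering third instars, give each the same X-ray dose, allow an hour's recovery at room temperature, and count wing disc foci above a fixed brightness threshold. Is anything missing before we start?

**Best answer:** Slower development in the cold is the obvious worry, but you're already selecting by stage instead of age. What remains is that your marker is manufactured inside the animals, under the very conditions being compared. If those conditions change its supply, they change the sensitivity of the assay too.

With more tagged protein, faint foci could cross your threshold, so cool larvae would seem to retain more damage. A brighter nuclear background could also obscure foci. Either way, you could credit repair with a difference in detection.

Don't assume that this promoter holds protein steady, or that it follows GAL4/UAS downward in the cold. Ubi-p63E transgenes can yield more protein at 18°C than at 25°C, as co-expressed MSL1 and MSL2 do at 86Fb in melanogaster females. The evidence is narrow and the effect unexplained, so for suzukii this is only a suspicion.

Settle it by blotting wing discs of the sex and stage you'll image, from several separate rearings per temperature. Read the bands against twofold dilutions and correct for loading. Similar levels would let you proceed. If they differ, confirm the result with an endogenous damage marker in nontransgenic larvae.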